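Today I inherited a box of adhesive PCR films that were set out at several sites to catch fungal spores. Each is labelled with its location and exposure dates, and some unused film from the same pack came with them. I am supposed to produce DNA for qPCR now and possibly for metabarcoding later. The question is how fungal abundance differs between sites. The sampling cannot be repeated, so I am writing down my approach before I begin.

Most people would first soak the spores loose with acetone or ethanol, throw away the film and extract the dried remainder. That can leave no amplifiable DNA at all. I will instead lyse the spores in place by beating the film, which should yield about as much as if I had pipetted them in.

This depends on the adhesive holding together, and the evidence covers few spore types, so the unused film comes first. I will load it with a tenfold spore series, allow overnight drying, beat it and look for shed glue. Identical doses without film give me the denominator for recovery, and I want a ratio close to one. Film-only and reagent-only tubes will run alongside.

Controls and samples get the same handling. I cut 3 × 1 cm, make an open fold that beads can enter, and drop it into a PowerSoil Pro tube holding 800 µL of lysis buffer. Three 45-second runs at 4.5 m/s follow, spaced 15 seconds apart. I cool it on ice, repeat those runs, cool it again and purify, collecting about 36 µL.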